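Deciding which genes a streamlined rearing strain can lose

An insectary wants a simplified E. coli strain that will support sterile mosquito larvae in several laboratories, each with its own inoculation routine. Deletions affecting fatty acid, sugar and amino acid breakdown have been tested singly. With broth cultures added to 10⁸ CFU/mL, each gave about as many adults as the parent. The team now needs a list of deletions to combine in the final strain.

Hold the list until the deletions have been tested from a small inoculum. The present results show only that each strain works at 10⁸ CFU/mL. At that density, the added cells probably deliver nutrients acquired in broth, whereas a small starting population must make them from the larval diet. A deletion that looks harmless could cost a third to a half of the adults in a laboratory that inoculates lightly. Repeating the heavy-dose assay more precisely leaves the compensation intact.

1. Set up each mutant beside its isogenic parent at both about 10³ and 10⁸ CFU/mL. Wash the cells, confirm the doses on plates, give equal food and include uninoculated wells.
2. Establish that the parent reliably produces adults from the small inoculum. Otherwise, raise it stepwise to the lowest dose that does.
3. Use one sterile first instar per well and about five independent replicates. Check daily for 14 days, separating adults, stalled larvae and deaths.
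4. Plate rearing water at intervals, along with homogenised fourth instars. Give priority to the low dose, because normal colonisation at one dose does not guarantee it at another.
5. Fit adult ~ strain * dose + (1 | replicate) as a binomial mixed model. Contrast mutant and parent within each dose, adjusting for multiple comparisons.

Keep any pathway whose loss reduces adult yield at the low dose. Normal bacterial counts point to a metabolic contribution, which you should confirm by complementation, and recovery at the high dose indicates masking. Reduced counts may instead mean that the mutant simply grows or colonises poorly.

List a deletion only when its low-dose confidence interval excludes a loss that would matter to users. Record the dose and diet, and test the combined strain likewise.

Evidence for masking is limited to fatty acid degradation in Aedes aegypti on fish food. For the other pathways, this comparison is how you find out.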